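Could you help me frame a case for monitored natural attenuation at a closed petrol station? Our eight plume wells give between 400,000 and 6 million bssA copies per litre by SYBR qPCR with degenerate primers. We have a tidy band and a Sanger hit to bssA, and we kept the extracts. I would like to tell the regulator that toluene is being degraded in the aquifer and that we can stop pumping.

The usual argument accepts the band and Sanger hit, then calls the counts conservative because primers miss variants. It overlooks unrelated products, which add SYBR signal and can pass unnoticed through both checks. Your numbers could be inflated, so do the following before proposing a shutdown.

1. Assay uncontaminated wells at the site. Clean groundwater can give substantial apparent counts, and values near your background do not show enrichment.
2. Deep-sequence high, low and background products, using adapter-tagged primers in the original proportions.
3. Cluster merged, filtered reads at about 97% and search a general nucleotide database. Screen at 70% identity and coverage to bssA, read the annotations, and check a tree with verified references and pyruvate formate lyase as the outgroup.
4. Scale each count by its target read fraction, first excluding and then including unresolved reads as target. This shows sensitivity but is not a validated correction. A low fraction or lost contrast calls for new primers based on confirmed local sequences.
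5. Measure benzylsuccinates, because even genuine bssA shows only potential. Finding them supports degradation, although their absence would not exclude it.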